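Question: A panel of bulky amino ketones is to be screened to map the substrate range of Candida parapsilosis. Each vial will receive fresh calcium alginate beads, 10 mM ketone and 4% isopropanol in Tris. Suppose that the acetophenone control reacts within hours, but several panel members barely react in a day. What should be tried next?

Model answer: Every compound is being judged in one support, as though the support were inert. Yet the material enclosing a catalyst may change its activity or accessibility, and an easy control can reach its plateau regardless.

Here the control shows that the cells work, but not that calcium gel gets the most from them. The screen could therefore draw the substrate range too narrowly. Fresh zinc alginate beads of this yeast can reduce slow ketones, including amine-bearing ones, considerably further. Whether this reflects help for a zinc enzyme or altered permeability is unknown.

Repeat the poor substrates with beads cured for 12 hours in chilled 2% zinc chloride and washed three times in Tris. Zinc's faster decline on reuse is irrelevant, since each vial gets new beads. Run calcium beads alongside at equal biomass, and measure conversion at 2, 4, 8 and 24 hours.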